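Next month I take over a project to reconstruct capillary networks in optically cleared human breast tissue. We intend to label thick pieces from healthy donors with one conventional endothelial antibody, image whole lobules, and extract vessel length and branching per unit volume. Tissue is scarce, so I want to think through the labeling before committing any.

An unlabeled segment will cost me both length and branch points. In sections, breast lobules have CD36-rich capillaries that can lack detectable CD31 and von Willebrand factor. Many probably carry CD31 in amounts the stain cannot register. Larger vessels do show CD31, so a handsome image of the feeding branches won't tell me the network is complete. Cleared tissue may suffer the same gaps.

Staining outcomes aren't uniform across labs, and I need a trial with our reagents. I'll label a few thin sections and one small cleared piece for CD31, CD36 and laminin, including a more sensitive CD31 condition. The sections will help separate poor antibody penetration from absent staining.

Inside lobules, I'll trace a CD36-only segment when it has a laminin sleeve and either contains a lumen, holds a file of red cells or joins a CD31-positive branch. Rounded adipocyte outlines get discarded. Then I'll compare CD31 tracings with tracings from both channels.

If they nearly coincide, I'll keep that CD31 protocol. If they don't, I'll try reconstructing from validated segments in either channel.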